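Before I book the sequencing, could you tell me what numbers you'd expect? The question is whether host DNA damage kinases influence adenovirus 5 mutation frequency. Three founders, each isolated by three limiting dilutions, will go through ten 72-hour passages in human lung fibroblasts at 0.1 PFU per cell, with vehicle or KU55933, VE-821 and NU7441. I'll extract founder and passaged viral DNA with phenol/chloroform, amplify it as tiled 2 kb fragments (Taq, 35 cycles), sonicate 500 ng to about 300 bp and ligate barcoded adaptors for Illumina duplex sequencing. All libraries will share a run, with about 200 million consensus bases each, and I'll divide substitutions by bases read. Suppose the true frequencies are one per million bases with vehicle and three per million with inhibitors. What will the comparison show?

On the face of it, 200 million consensus bases should give you about 200 substitutions with vehicle and 600 with inhibitors, an easy difference to see. That needs a technical background well below one per million, which duplex sequencing can reach because it accepts a change only when both strands of a tagged molecule carry it.

But which molecules are you tagging? Your adaptors go on after 35 cycles of Taq. Once a Taq error is copied in the next cycle, it sits on both strands of the product and looks exactly like a viral mutation. The consensus will remove errors made after ligation and faithfully keep nearly all of these earlier ones.

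How many would there be? Taq makes roughly 2 to 10 errors per 100,000 bases copied. Allowing about 20 effective doublings, with half the strands newly made at each, I'd estimate 200 to 1,000 errors per million bases. That is roughly 40,000 to 200,000 false substitutions per library, against a true difference of 400.

Could you subtract the founder, since it gets the same treatment? That removes the average background, but a variation of just 1% between PCRs would match or exceed your whole effect. Sharing a run doesn't help, and deeper sequencing only measures the Taq errors more precisely. Even a proofreading enzyme would probably leave a background as large as your signal or larger.

So as planned, founder, vehicle and inhibitor samples will all read around hundreds per million, and the threefold difference will be invisible. Drop the tiled PCR. Extract DNA from nuclease-treated, purified virions, fragment it and ligate the duplex adaptors before any amplification, then trim read ends to limit end-repair errors and use the founders to check the remaining background. I'd book the run once you have enough unamplified DNA for that.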